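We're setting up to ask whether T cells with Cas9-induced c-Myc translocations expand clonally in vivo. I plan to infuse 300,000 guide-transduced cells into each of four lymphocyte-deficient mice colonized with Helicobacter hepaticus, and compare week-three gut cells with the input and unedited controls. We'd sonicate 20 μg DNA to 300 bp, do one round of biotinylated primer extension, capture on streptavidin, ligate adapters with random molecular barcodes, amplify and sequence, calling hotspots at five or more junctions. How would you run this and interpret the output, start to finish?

Let's draw one translocated chromosome and follow it. Sonication gives it a particular shear end, a single primer extension makes one biotinylated copy, and ligation adds a random barcode before amplification. Could PCR duplicates then masquerade as a clone? They all inherit the same barcode and shear end, so they collapse to one molecule. A false expansion would require many new barcodes to arise from one template, and merging near-identical barcodes and checking shear ends leaves little room for that.

Could separate cells independently make the same junction, or have multiplied before infusion? That is plausible at recurrent off-target cuts, but the input reveals those sites. A private junction rising to many molecules in one mouse is much harder to explain that way. Five junctions therefore nominate a hotspot, while the exact sequences tell us whether it contains one clone or many events.

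In practice, we measure editing, save input cells from the infused batch, and at week three isolate gut T cells from each mouse separately. Twenty micrograms represents roughly three million cells, so we expand the starting preparation enough to bank that input and record actual gut yields. We place the bait primer close to the c-Myc cut, within about 100 bp, remove excess primer before capture, and process unedited controls identically. After sequencing, we require the correct bait sequence, map the partner, collapse duplicates and filter control artefacts. We then express each junction relative to all unique bait molecules, including unrearranged ones.

If cells have expanded clonally, we should see the diverse, mostly single-copy input junctions give way to a few exact junctions carrying many barcodes and shear ends, usually different between mice. We can confirm the leaders by junction-specific digital PCR. The design supports that reading as it stands. It would show that translocation-bearing cells expanded, although they could be passengers in clones driven by Helicobacter and lymphopenia, so a growth advantage from the translocation would be a separate claim.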